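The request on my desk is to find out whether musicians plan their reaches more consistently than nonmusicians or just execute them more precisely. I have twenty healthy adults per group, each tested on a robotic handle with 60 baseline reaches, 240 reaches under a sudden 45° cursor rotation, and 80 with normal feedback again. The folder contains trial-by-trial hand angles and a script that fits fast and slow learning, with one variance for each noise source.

My worry is that anyone with a large fast state will look like a sloppy executor. Fast planning noise seems to scale with that state, and this script would push the excess into execution variance, perhaps inflating it by half. Mean curves won't warn me.

The essential edit is the planning covariance, which becomes Q = diag(s², s² + κ²(m_f² + P_ff)). Here m_f and P_ff are the Kalman filter's predicted fast-state mean and variance. I'll refit everyone by maximum likelihood, letting execution noise affect both the reach and the next correction.

Since the case for scaling isn't settled, I'll also fit κ = 0, with and without execution variance that grows with the previous squared error. I expect close AIC values. So I'll subtract noise-free trajectories, rather than use innovations, and track average lag-one autocovariance over 21-trial windows in real and simulated data. Planning fluctuations carry over and lift it after rotation onset. Execution errors get reversed and depress it.

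If it lifts, I'll compare groups on execution variance and trial-averaged fast planning variance, remembering that the latter may include deliberate re-aiming.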